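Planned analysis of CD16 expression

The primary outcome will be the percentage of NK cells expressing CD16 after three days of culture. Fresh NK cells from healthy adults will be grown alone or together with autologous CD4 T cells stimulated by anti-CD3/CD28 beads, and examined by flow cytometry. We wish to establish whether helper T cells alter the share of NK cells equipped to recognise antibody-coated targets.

NK cells will be identified by a dye applied before culture. Contact with activated CD4 T cells transfers CD3 to a fraction of NK cells, and many become CD4-dim, so a CD3−CD56+ definition would omit real NK cells from the co-culture arm.

All NK cells will receive 5 µM CFSE for 10 minutes at room temperature and be washed before plating. CD3 will be recorded, with no exclusion on CD3 or CD4. Within-donor comparisons of CD16 positivity will use all live, CFSE-positive singlets, including divided cells with diluted dye, as the denominator.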